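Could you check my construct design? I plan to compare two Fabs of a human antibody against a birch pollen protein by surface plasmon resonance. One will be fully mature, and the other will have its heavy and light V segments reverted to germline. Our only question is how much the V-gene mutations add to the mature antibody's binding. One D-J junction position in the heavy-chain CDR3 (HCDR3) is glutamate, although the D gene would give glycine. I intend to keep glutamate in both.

Keep the glutamate. An ambiguous junction residue needs more thought when a construct stands in for the naive B cells that a vaccine must prime. There, a search of unexposed repertoires can favor a residue that is neither mature nor D-encoded, as it does in PG9-like loops. You are asking only what the V mutations contribute to this antibody, so HCDR3 must be identical in both Fabs. Altering it in the reverted one would mix a junction effect into your answer.

1. Align both chains to their closest germline V alleles and list the substitutions you will revert.
2. Make those reversions while retaining the entire mature HCDR3. Keep the light-chain junction, J-encoded regions, constant domains and tags the same in the pair.
3. Express and purify both Fabs in the same way. Isolate monomer by size exclusion and measure concentrations carefully, since aggregates and concentration errors distort apparent affinity.
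4. Immobilize the pollen protein at low density and include a reference surface. Run both Fabs over it in the same buffer at the same temperature.
5. Use a dilution series spanning roughly tenfold below to tenfold above each dissociation constant, where feasible. Include buffer blanks and replicates, and allow for the reverted Fab needing higher concentrations.
6. Subtract the reference and blank signals, fit the dissociation constants, and inspect the fits. If the reverted Fab gives no detectable signal, report a limit based on the highest concentration tested.
7. Divide the reverted Fab's dissociation constant by the mature Fab's. A ratio above one is the fold improvement in affinity that the V mutations provide with the mature junction in place.

Describe the second construct as V-reverted with a mature HCDR3, so readers know exactly what was compared. Your design answers your question, so order both Fabs with glutamate as planned.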